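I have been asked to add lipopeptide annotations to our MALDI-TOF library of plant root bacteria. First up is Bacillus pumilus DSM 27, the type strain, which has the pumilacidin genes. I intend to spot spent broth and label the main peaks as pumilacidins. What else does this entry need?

Those labels would be wrong, as DSM 27 shows no pumilacidin by MALDI-TOF. Its genes may be silent, or it may make too little to see. Broth is also a poor place to look: pumilacidins turn up mainly in surface extracts, while supernatants commonly give bacillibactin at m/z 883.4, 905.4 and 921.4. I need a chemically verified producer growing in parallel, with surface extracts and broth from both strains at 24 and 72 hours. I will label only what fragmentation supports in DSM 27, and take our pumilacidin reference spectrum from the producer.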